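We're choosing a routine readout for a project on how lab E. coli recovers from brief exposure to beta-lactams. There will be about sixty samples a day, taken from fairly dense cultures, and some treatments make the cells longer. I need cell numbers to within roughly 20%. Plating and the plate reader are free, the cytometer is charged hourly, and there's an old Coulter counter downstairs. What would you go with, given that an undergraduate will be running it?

I'd use spot plating for the counts, with the plate reader alongside to follow regrowth. Plating is easy to learn and measures survivors, which is usually what matters for recovery. OD alone won't give you 20%, because it follows biomass and keeps rising as cells elongate without dividing.

Sixty samples should take two to three hours with this routine:

- Dilute immediately to stop the exposure, making tenfold steps of 20 µL into 180 µL of saline in a 96-well plate. Use a multichannel pipette, change tips at every step and mix gently, since treated cells are fragile.
- Put 10 µL of each useful dilution on well-dried square LB plates in triplicate, then tilt so that the drops run into tracks, which are easier to count.
- Count at least 100 colonies per sample in total, ideally 200. That gives a counting error of 7 to 10% (one standard deviation), leaving some room for pipetting error.
- Include an untreated culture and one independently diluted duplicate daily, and recheck the plates on day two for late colonies.

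A filament gives only one colony, so counts can jump when surviving filaments divide. A quick phase-contrast image of each condition will help you interpret that, and will catch clumps, which also count as one.

The cytometer is the better choice if you need total cells, including those that can't form colonies. Fix the samples, stain with SYBR Green, add counting beads and run them in one batch to limit the charge. The Coulter counter is worthwhile if cell volume becomes a central result, but bacteria need a 20 to 30 µm aperture and carefully filtered electrolyte, and the blockages make it a poor daily job for a beginner.

Before starting, have the student run six independent dilution series from one culture. If the coefficient of variation is around 10 to 15%, they're ready.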